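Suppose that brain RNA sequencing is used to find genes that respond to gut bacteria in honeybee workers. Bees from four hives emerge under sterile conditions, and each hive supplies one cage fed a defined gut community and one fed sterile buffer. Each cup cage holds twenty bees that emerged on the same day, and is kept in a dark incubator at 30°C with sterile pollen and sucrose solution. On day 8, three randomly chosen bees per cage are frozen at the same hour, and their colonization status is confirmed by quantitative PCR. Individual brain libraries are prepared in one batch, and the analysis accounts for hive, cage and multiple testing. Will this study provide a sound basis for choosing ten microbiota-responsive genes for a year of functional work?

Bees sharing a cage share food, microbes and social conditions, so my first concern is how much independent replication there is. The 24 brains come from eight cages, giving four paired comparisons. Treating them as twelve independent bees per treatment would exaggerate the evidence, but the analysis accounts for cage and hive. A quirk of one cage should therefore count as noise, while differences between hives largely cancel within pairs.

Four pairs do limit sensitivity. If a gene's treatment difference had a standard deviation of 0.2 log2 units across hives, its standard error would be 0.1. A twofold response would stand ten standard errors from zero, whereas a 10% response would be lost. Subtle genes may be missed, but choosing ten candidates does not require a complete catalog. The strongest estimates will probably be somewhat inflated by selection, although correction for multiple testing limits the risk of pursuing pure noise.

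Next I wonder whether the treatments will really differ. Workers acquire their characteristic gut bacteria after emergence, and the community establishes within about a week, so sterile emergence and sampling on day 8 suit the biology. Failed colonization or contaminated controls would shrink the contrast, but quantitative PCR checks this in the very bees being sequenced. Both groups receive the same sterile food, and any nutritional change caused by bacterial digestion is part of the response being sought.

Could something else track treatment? Collection hour and library batch are matched, and so is age. Yet age is only a proxy for a worker's progress from nurse to forager, and groups lacking older bees can push some members ahead. With twelve brains per treatment, a few advanced bees on one side could shift many genes together.

That is only grounds for suspicion, since bees with nowhere to fly might equally stay alike. What actually happens has to be tested, and the limited experimental evidence so far indicates that nurse-like and forager-like workers appear by day 8 even in darkness, and their brain differences can far outnumber those due to bacteria. Cuticular hydrocarbons reveal the split, and the forager-like bees tend to be lighter, with shrunken hypopharyngeal glands.

As it stands, the study carries a substantial risk of selecting maturation genes. Profile hydrocarbons in a larger random sample alongside reference nurses and foragers, then sequence state-balanced groups and fit state with treatment. Should colonization itself alter the forager share, keep the selection random and analyze both with and without state, because adjustment would remove part of the real response.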